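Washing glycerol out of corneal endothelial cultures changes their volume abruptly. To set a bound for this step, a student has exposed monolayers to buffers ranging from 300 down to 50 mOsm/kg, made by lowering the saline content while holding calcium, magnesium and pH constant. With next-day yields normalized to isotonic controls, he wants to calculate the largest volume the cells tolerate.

Read the limit directly from this series. Paired sucrose and NaCl series matter when solute is added to shrink cells, because sucrose may do more damage at equal nominal osmolality. That finding varies between laboratories and should be checked whenever you measure shrinkage. These buffers swell the cells, so no concentrated additive is present to confound the result.

Choose the lowest osmolality safely above the fall in yield, and divide 300 by it. This gives the maximum relative osmotically active volume, which should then be confirmed during actual glycerol removal.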